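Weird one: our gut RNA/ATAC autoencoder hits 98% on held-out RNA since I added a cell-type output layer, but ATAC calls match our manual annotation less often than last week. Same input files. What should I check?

The new output layer is the likeliest cause. Training a shared embedding on RNA labels usually leaves ATAC calls no better and can make them worse, probably by reshaping the space around distinctions that ATAC can't reproduce. The 98% only measures RNA classification, so it can rise while alignment gets worse.

The effect depends on the model, so I'd check in this order:

1. Rerun with the classification weight at zero, keeping everything else fixed, and compare three seeds with and without it. If ATAC agreement returns, you have your cause. If the ranges overlap, last week's result may have been a lucky run.

2. Colour both embeddings by modality and cell type. Tight RNA islands with ATAC outside them point to lost alignment. Count each nucleus's RNA neighbours in the latent space too, since UMAP can mislead.

3. Check whether the calling method changed. If you used kNN last week and use the new layer now, run the old kNN on the new embedding. If that restores agreement, keep it, because only the classifier is transferring badly.

4. Look at checkpoint selection and loss scaling. Stopping on RNA accuracy can save a model before the modalities align, and a summed loss can swamp an averaged one. If zero weight still does badly, compare the code and settings with last week's.

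5. Read the ATAC confusion matrix. Swaps among stem, transit-amplifying and early enterocyte cells may reflect uncertain manual boundaries, so check marker accessibility. Goblet cells becoming enterocytes is more likely a real failure.

The simplest fix is to restore last week's model, freeze the encoders and train the classifier or a 30-neighbour kNN on top. If you want joint training, start from that checkpoint and ramp up to 1% to 10% of your current weight, keeping it only if the ATAC gain exceeds seed variation. If the data are paired, also apply each cell's RNA label to its ATAC embedding.

Choose between models using per-type ATAC agreement, and keep one annotated sample untouched for the final test. Copy last week's checkpoint somewhere safe before rerunning anything.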